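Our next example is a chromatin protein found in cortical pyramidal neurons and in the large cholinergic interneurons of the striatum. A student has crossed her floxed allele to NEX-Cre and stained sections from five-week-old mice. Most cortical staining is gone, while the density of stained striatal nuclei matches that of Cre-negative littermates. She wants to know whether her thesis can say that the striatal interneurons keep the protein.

She should report the interneurons as spared, just as her counts indicate. You would expect otherwise with BAC Camk2a-iCre, which, despite its reputation as a projection neuron driver, recombines in roughly four fifths of striatal cholinergic interneurons. With that line, you assume they are targeted until you have tested them. But her driver is NEX-Cre, which in the forebrain acts in glutamatergic neurons of pallial origin. Striatal cholinergic cells come from a different, subpallial lineage. Her staining agrees with her genetics, so she can write up the ordinary littermate comparison.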